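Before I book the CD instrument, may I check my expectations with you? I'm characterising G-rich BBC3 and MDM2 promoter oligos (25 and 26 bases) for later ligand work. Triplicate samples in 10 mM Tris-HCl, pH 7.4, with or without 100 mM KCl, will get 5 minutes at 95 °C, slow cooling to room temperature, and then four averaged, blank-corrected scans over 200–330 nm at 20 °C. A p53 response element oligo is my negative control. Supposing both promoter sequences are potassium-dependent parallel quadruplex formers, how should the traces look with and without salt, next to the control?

I picture one promoter strand at 95 °C, losing most of its previous structure. As it cools in 100 mM potassium, its guanines stack into quartets around the abundant ions. Could it still be rearranging when scanned? Strands this short typically fold in seconds to minutes, and slow cooling gives them time to escape poor folds while warm. Moving to a 20 °C cuvette then changes almost nothing, so I doubt a transient form would dominate.

Without KCl, the strand meets mainly bulky Tris cations, which cannot stabilise the central channel. Trace cations might allow some folding, but for a potassium-dependent sequence that should only narrow the contrast.

So with KCl, I expect both promoters to show a strong positive band near 260–265 nm and a trough near 240 nm. There should also be a positive band near 210 nm, although chloride and Tris absorption will make the shortest wavelengths noisy. Without KCl, I expect a weaker, possibly broader or shifted main band, rather than a flat trace. The control should look much the same in both buffers, with a modest positive band around 275–280 nm and a trough near 245–250 nm. I would book the instrument.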